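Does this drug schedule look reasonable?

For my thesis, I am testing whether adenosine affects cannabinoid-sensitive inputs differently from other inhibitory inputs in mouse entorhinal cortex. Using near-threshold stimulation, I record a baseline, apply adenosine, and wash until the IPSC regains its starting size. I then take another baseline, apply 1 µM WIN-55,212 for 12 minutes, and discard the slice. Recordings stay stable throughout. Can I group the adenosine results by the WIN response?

**Accepted answer:** Yes. Twelve minutes of WIN becomes a problem when another measurement follows, because the suppression lingers. That is when you would consider a 2-minute pulse with rapid perfusion and verified washout.

Your adenosine measurement is finished before WIN enters the bath, so it cannot be affected. Keep your schedule. Compare the final WIN average, failures included, with equal-length windows from your second baseline, and call the input sensitive if it falls clearly below their range. Then compare adenosine effects between the groups, and keep cleaning the lines between slices.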